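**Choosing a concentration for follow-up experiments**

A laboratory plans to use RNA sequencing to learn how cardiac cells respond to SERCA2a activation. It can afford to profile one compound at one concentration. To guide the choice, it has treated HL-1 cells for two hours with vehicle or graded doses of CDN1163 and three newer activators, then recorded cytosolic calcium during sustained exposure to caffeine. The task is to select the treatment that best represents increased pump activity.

The largest response may be a poor choice. CDN1163 raises the peak, but increasing doses also extend half-decay from seconds towards a minute. Other activators can leave decay fast, so sequencing could capture a separate action, possibly on Na⁺/Ca²⁺ exchange. Avoid making CDN1163 the 100% benchmark. Express each well's peak minus baseline as a percentage of the same-plate vehicle mean, and time its fall from peak to half that height. Choose a treatment with increased amplitude and near-vehicle decay. Evidence for the slowing comes from limited conditions, so check its size in the recordings at hand.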